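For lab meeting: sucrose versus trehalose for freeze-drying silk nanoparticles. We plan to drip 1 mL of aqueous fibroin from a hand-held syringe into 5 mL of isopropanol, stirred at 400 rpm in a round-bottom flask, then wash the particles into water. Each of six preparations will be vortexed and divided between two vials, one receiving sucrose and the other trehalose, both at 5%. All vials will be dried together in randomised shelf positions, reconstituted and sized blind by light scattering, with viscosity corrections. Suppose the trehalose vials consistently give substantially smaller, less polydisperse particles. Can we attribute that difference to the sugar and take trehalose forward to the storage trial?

The least controlled step is particle formation. Dripping from a hand-held syringe varies drop rate and landing position, so the six preparations may well differ in size. Each is vortexed and divided only after washing, however, so both sugars receive the same starting particles and the same residual isopropanol. Variation between preparations cannot consistently favor trehalose. Drying together in randomized positions deals with shelf effects, and blinding deals with selective measurement.

The sugars could also alter the measurement itself. Light scattering converts diffusion into diameter using viscosity, but that is being corrected, and the refractive indices of the two solutions are nearly identical. Dissolved sugar scatters weakly compared with an ordinary suspension of silk nanoparticles. The two sugars have the same anhydrous molecular mass, and even weighing trehalose as its dihydrate would only lower it to about 4.5%, which is unlikely to give it an advantage.

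Sucrose does have a somewhat lower collapse temperature, so a shared cycle might leave its cakes wetter or its particles more aggregated. That would still be a consequence of the sugar under the process being used, and a legitimate reason to prefer trehalose. Likewise, comparison with undried particles would show how complete the protection is, but is unnecessary for ranking two formulations made from the same suspension. Aggregation is the natural explanation for a larger, broader distribution after drying.

A substantial difference in the same direction across all six pairs leaves little risk that chance or preparation technique is responsible. It can be attributed to the sugar under this drying cycle, and trehalose should go forward to the storage trial as planned.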